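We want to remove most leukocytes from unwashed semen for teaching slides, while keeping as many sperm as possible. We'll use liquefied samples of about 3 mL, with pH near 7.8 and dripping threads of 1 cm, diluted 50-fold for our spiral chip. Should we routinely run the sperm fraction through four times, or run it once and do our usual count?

You are relying on dilution to make a raw fluid behave like buffer, which can fail when the fluid holds material that doesn't disperse. In viscous semen, leukocyte-sized particles follow the sperm outward, probably displaced by surviving gel, and one or two passes go on conditioning the fluid before purification begins.

However, that trouble belongs to samples with threads longer than 2 cm. At 1 cm, yours are low in viscosity, and such semen separates well from the start. Further passes would give you purity you don't need and cost some sperm.

Take the single pass. Use the flow rate established with washed cells, keep the outer output, do your usual count, and make the slides.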